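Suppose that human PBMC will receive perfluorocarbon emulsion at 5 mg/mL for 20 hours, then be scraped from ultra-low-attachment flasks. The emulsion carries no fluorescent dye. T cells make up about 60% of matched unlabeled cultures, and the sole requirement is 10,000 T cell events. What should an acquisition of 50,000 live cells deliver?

Spillover from the label might seem a risk, but there is no dye to spill. A subtler issue is that a mixture is being harvested before it is measured, which shortchanges any component prone to staying behind. Cultured mouse intestine, for instance, sheds its villi into the medium, so lifting out only the tissue can miss their gene response.

For this to matter, the loss must fall heavily on the target. It can for CD11b+CD14+ monocytes, whose measured share may drop 8- to 17-fold after labeling, possibly through sticking or marker loss. Here, however, the targets are lymphocytes, which change only modestly under these conditions.

The ordinary estimate therefore serves: 50,000 × 0.60 gives roughly 30,000 T cells, three times the requirement. Harvest and acquire as planned.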